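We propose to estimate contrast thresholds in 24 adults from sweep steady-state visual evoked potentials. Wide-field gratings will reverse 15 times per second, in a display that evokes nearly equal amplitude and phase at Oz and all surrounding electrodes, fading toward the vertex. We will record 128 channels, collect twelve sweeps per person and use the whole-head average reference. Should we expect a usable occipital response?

Reviewer's comment: The applicants will measure a small signal against a baseline drawn mostly from far away. Such a baseline leaves regional noise in place, whereas a nearby one cancels it. For a response concentrated at Oz, referencing to Oz and its four neighbors can therefore raise z-scores despite shrinking the amplitude.

That trade requires the signal to differ between the center and its surroundings. Here it has nearly the same amplitude and phase throughout the cluster, so a local subtraction would erase almost all of it. The whole-head average includes many sites that respond weakly, and will preserve much of the response.

I would expect a broad occipital response that grows with contrast. The reference is appropriate as proposed.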